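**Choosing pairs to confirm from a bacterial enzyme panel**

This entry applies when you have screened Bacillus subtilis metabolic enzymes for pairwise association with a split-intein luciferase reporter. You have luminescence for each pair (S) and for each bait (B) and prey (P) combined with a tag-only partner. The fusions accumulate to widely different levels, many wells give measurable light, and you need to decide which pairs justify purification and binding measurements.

**Likely difficulty:** Abundant fusions give light without binding, but this background may grow well short of proportionally with B × P. Dividing by that product can therefore replace a list of abundant enzymes with a list of scarce ones.

**Remedy:** Establish the background trend from non-binders.

1. Select dozens of pairs from unrelated processes, covering the candidates' span of B × P. If the original run lacked them, rerun them together with candidates, positives and tag-only controls.
2. Fit log S = α + β·log(B × P) to these presumed negatives exclusively.
3. Subtract the predicted log S from each candidate's observed log S, and rank by the difference.
4. Pursue the largest differences above the negatives' 95th percentile.

**Verification:** Do not assume that the correction carries over to bacteria, as it has had little testing across systems. Negatives excluded from fitting should score around zero at low and high products alike. Treat candidates outside the calibrated span cautiously, and remember that an unfavorable tag orientation can hide a real complex.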